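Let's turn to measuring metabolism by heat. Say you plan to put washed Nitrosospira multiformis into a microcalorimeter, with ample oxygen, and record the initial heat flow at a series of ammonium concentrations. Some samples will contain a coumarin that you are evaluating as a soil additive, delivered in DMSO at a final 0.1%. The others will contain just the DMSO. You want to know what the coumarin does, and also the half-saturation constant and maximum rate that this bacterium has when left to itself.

After you subtract the background, heat flow tracks the reaction rate, so you can fit an ordinary saturation curve. It is tempting to fit the DMSO samples and call that the bacterium left to itself. But in short respiration assays, that much DMSO takes about a third off both its apparent Km and its Vmax. Not every lab finds the same thing, and a calorimeter is a different assay, so you have to check your own setup.

Would you spot the problem by eye? Think about v = Vmax × S/(Km + S). When the substrate concentration S is small, the slope is Vmax/Km. Shrink the top and bottom together, and that slope stays put. You get a perfectly respectable curve with a lower ceiling.

So here is what you do. Before touching the instrument, settle how far off each constant could be and still serve your purpose. Grow several cultures independently, wash them, and halve each one. One half gets your DMSO dose, and the other gets no solvent. Hold pH and temperature steady, and take both halves through the whole ammonium range, right up onto the plateau. That is where the gap would be widest.

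Now fit each curve. Culture by culture, work out the percentage by which DMSO changes Km, and put a confidence interval on the average. Do that again for Vmax. Ask whether each interval sits wholly inside the margin you chose. Hearing that a difference is not significant doesn't answer that, because noisy data can hide a large shift. If you can't tell, run more cultures.

Keep your DMSO samples, because the coumarin must be judged against them, or it will take the blame for whatever its solvent does. As for the bacterium's own constants, the DMSO samples may supply them if both intervals are inside your margin. If either is not, report the curves with no solvent.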